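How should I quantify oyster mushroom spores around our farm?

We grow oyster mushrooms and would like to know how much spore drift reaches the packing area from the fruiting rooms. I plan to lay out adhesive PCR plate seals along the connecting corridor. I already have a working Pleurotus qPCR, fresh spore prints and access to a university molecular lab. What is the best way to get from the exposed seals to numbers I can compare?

Cut up the seal and bead-beat it, plastic and all. You can generally expect about as much DNA as if you had pipetted those spores into the tube. It may seem tidier to free them in ethanol or acetone and extract the dried-down liquid, but that can wipe out amplification and make a dusty corridor look clean. The reason is unsettled, and extra soaking time is unlikely to help.

Buy a seal whose glue stays put under beating, such as Bio-Rad Microseal 'B'. Avoid carbon tape, whose adhesive comes away in lumps. For anything else, spike a piece, beat it, look it over and check that it amplifies.

For each sample, snip out 3 × 1 cm and bring the edges gently together, leaving the sticky face accessible to beads. Drop it into a PowerSoil Pro bead tube holding 800 µL of lysis buffer. Program 4.5 m/s for three runs of 45 seconds with 15-second rests. Cool the tube on ice, run the program again, and cool it once more. Follow the remaining kit instructions and collect the DNA in about 36 µL.

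The method has only been checked on a narrow range of fungi, so validate it with your spore prints. Make a counted suspension, dilute it in tenfold steps and let aliquots dry on seals overnight. Process these together with equal aliquots that never touched a seal, an unexposed seal and reagent blanks.

Your DNA standards give the line Cq = m × log10(copies) + b, and an efficiency of 10^(−1/m) − 1. Each extract contains 10^((Cq − b)/m) × elution volume / template volume copies. Divide the result with seal by the result without it, and look for a value close to one. The smallest load that amplifies reliably is your detection limit.

On the farm, collect pilot seals weekly to choose an exposure time, and test several cuttings from each because spores may land in patches.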